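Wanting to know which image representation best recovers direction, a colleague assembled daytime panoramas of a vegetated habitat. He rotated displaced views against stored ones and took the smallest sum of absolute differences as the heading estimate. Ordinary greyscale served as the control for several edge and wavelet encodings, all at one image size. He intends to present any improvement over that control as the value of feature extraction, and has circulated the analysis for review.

His control is at a disadvantage whenever the sky is bright. Differences between sky and vegetation probably swamp the sum, so the match follows nearby silhouettes, which move most with displacement. Edges and wavelet details reduce uniform sky to zero, so he is measuring sky removal and feature extraction together. At 1°/px, removing sky alone can promote pixels from about the worst option to the equal of edges, with wavelets behind. I recommend this revision.

First, locate the sky in the greyscale images with a renderer mask or a histogram threshold. Look at the selection to ensure that bright ground is excluded.

Second, make the sky zero in stored and current views while keeping every other intensity. Check that sky-to-terrain contrast decreases, since zero is not an optimised value. This becomes the principal control, with raw greyscale reported next to it.

Third, run every encoding at 0.5, 1, 2 and 4°/px. Begin wavelets with magnitudes of first-level vertical Haar details, and try horizontal details at coarse resolutions. Any lead is most likely at 0.5°/px, where fine detail emphasises distant, stable vegetation. Smoothing lets close objects dominate. Column sums of coefficient magnitudes will show which objects count.

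Fourth, shift views sideways, treat errors beyond 22.5° as failures, and report the distance at which 10% of locations fail. See whether other angular cutoffs give the same order.

Fifth, repeat with pitch and roll of 5° and 10°, and with an obstruction. Wavelets may cope best with strong pitch. Adjusted pixels tend to withstand roll but suffer from obstruction, while Canny edges withstand obstruction but can lose most of their range under slight pitch at coarse resolution.

He can claim superiority over intensities only where an encoding beats the adjusted control. These expectations rest mainly on limited simulation, so dark skies, different vegetation and full route following need fresh measurements.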